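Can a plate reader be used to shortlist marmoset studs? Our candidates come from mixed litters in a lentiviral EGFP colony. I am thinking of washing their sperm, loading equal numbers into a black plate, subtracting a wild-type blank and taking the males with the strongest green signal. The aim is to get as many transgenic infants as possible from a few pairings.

Your brightest well could belong to a non-carrier. On flow cytometers, non-carrier marmosets with transgenic littermates can read about one-third positive, beating founders that transmit. Assume a plate reader shares that risk, and check each ejaculate by sperm DNA PCR, using host-gene, wild-type and diluted carrier controls. Follow up with PCR on skin fibroblasts that you have frozen, thawed and regrown for 5 days or more, because siblings' cells confound blood and untreated skin. Shortlist the males with two positive PCRs, whatever their wells read.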